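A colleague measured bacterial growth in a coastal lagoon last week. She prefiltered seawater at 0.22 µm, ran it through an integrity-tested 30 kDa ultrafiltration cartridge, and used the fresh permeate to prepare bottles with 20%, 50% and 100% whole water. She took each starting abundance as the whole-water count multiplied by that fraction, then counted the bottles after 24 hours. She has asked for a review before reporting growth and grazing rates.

Her calculation is sound. Starting abundances need adjusting when the diluent has passed only a 0.2 or 0.22 µm membrane, which lets through about a tenth of coastal prokaryotes, especially the small taxa. Her diluent also passed an intact 30 kDa membrane, whose pores are far smaller than any cell, so it contributes effectively none.

She can keep N₀ = N × D, with N the whole-water count and D its fraction, and regress ln(Nₜ/N₀)/t on D. The intercept gives growth, and the negative of the slope gives grazing.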